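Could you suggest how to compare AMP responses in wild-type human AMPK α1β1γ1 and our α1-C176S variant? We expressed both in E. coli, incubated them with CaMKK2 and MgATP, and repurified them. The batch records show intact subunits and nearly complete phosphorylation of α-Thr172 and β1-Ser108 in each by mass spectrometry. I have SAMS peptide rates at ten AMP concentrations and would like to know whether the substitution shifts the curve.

You can fit and compare these curves in the usual way.

Extra preparation is needed when these two proteins are used straight from bacteria. Wild-type then carries phosphate on roughly half or more of its Ser108, whereas C176S is expected to have none detectable. That difference can pass for a direct effect of the mutation, especially in assays with A-769662 or salicylate. Your proteins have both been through CaMKK2, which phosphorylates Thr172 and allows Ser108 autophosphorylation, and your records confirm that both sites match. No further treatment is needed.

1. Subtract the blanks and confirm that the rates come from the linear part of each reaction.
2. Check that both proteins were assayed at the same ATP, magnesium and peptide concentrations.
3. Fit each activation curve for basal rate, maximal rate and half-maximal AMP concentration.
4. Compare those estimates with their confidence intervals, preferably across independent preparations.

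If a shift is reproducible, you can reasonably attribute it to the substitution under your assay conditions.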